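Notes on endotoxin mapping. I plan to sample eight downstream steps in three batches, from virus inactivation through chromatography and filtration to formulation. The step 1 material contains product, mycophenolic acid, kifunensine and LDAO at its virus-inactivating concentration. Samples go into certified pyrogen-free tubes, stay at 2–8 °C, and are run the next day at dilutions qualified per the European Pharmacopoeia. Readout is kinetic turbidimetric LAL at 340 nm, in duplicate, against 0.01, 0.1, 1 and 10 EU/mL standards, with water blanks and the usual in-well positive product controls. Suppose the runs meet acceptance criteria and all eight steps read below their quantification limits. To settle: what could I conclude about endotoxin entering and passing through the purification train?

The positive product control contains endotoxin added to diluted sample just before reading. Any real contaminant has instead spent the inactivation step and overnight storage in full-strength LDAO. This detergent can disperse the lipopolysaccharide aggregates that activate Factor C, and dilution need not restore them. The fresh spike can therefore recover normally while resident endotoxin stays masked, so the error does not cancel.

Cold storage and divalent cations from the medium may slow masking, but a detergent dose that dissolves viral envelopes, acting for many hours, could plausibly hide most of a contamination. Its actual extent needs testing. Later samples contain less LDAO, although detergent removal does not guarantee restored activity.

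The supported conclusion is only that LAL-reactive endotoxin was below each dilution-adjusted limit. Step 1 could be falsely negative, so the results establish neither that no endotoxin entered nor that the train cleared it. Later negatives are more reassuring, but remain conditional on recovery.

To resolve this, undiluted step 1 material should be spiked, with and without LDAO, and assayed immediately and after the actual process and storage holds, alongside spiked water. Recovery below 50% would call for validated demasking. Sampling before LDAO addition would measure incoming endotoxin, and the same hold test should cover the first eluate and formulation.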